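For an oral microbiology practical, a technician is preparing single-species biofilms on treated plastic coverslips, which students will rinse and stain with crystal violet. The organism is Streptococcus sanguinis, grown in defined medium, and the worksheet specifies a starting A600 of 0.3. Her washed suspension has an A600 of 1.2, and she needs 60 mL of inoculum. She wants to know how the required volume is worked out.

Absorbance approximately tracks cell concentration, and dilution leaves cell number unchanged. Thus stock A600 × stock volume = target A600 × final volume.

The target would need reconsidering for Porphyromonas gingivalis growing alone on plastic for several days, where dense seeding can impair biofilm formation. Here the organism is S. sanguinis, which forms biofilms from 0.3 in defined medium, so the worksheet's value stands.

Rearranging gives 0.3 × 60 ÷ 1.2 = 15 mL of suspension. She should add 45 mL of medium and seed the coverslips as usual.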